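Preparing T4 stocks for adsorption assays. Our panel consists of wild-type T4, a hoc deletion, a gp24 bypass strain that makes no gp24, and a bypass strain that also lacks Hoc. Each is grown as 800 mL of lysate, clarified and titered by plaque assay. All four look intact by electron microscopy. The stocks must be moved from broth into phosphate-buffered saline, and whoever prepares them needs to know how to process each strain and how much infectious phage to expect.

A membrane can retain a phage without keeping it infectious. T4 lacking both gp24 and Hoc can be inactivated during hollow-fiber processing, even at low pressure, so one process and yield cannot be assumed for the panel.

1. Exchange the double mutant by gravity size exclusion on Sepharose 4B in the final buffer, collecting the void-volume peak. This avoids pumping. Split large volumes across runs.
2. Calculate the titer required. Columns dilute, but adsorption assays often need no concentration.
3. Before pumping any mutant, pilot an aliquot beside wild type at the intended pressure, flow and pump passes. Normal micrographs do not predict survival.
4. Hold an unpumped aliquot in the final buffer equally long, to reveal buffer or temperature losses.
5. Titer input, exchanged material, concentrate, permeate and rinse in replicate that day. Calculate recovery = (output titer × output volume)/(input titer × input volume), because concentration masks losses. Mutant-specific loss unexplained by permeate, rinse or control suggests mechanical damage.
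6. Scale up only after repeated pilots yield enough phage. The evidence is limited and establishes no safe pressure.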